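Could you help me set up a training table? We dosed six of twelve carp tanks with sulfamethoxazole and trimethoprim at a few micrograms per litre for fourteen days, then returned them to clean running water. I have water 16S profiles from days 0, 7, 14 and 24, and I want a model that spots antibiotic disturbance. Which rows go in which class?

Marking every post-dose row disturbed would probably fill your positives with normal-looking water. Low doses can take two weeks to register, and water can lose the shift within a week of washout while skin stays altered.

Instead, compare training tanks with same-day controls using equal-depth Bray–Curtis distances and PERMANOVA. Mark day 14 disturbed if divergence exceeds control and baseline variation. Leave day 7 out unless it clearly diverges. Mark day 24 "no detectable disturbance" unless excess divergence remains. Controls and baselines are undisturbed. These timings are tentative, so let your distances decide.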